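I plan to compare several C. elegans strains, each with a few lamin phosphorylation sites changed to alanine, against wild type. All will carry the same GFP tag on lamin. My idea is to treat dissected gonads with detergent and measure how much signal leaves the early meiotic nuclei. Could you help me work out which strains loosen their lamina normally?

Image untreated gonads too, and make the rim-to-interior lamin ratio a main readout. In single confocal planes, subtract background and divide rim by interior intensity for mitotic and transition-zone nuclei. Wild type shows a fall at meiotic entry. Some partial phosphorylation mutants in these worms lack that fall even though detergent removes their lamin normally, so your plan could pass them as normal. Compare each strain's fall with wild type's, using gonads as replicates. Keep detergent for grading severity, and classify strains with normal extraction but a smaller fall as partially defective.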